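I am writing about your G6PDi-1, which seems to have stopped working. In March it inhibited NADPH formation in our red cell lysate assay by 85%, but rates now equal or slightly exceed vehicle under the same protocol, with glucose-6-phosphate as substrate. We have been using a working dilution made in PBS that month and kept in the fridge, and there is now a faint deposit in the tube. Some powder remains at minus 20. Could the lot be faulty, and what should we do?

The likeliest cause is the stored PBS dilution rather than the lot. G6PDi-1 is poorly soluble in water, and the deposit suggests that it has precipitated in the cold, leaving little in solution. It may also have degraded or stuck to the tube. Please discard that dilution, as warming it will not reliably restore the concentration. Rates slightly above vehicle are probably ordinary scatter or a small solvent mismatch.

Your frozen powder should be fine if it has stayed dry. Let the vial reach room temperature before opening, make a 10 mM stock in anhydrous DMSO, and check that it dissolves completely. Store single-use aliquots away from light, ideally at minus 80. Make serial dilutions in DMSO and add them to assay buffer on the day, mixing promptly and keeping the final DMSO identical in every well, at 1% or less.

One plate should settle the question. Run the fresh stock from about 0.01 to 30 µM, including your March concentration, alongside matched vehicle and a blank without glucose-6-phosphate. Use your original preincubation, or about ten minutes, and compare initial linear rates. If inhibition returns to around 85%, the old dilution was responsible, and any experiments that relied on it since March should be repeated. A little residual activity is normal, because 6PGD in the lysate also produces NADPH.

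If fresh compound fails too, compare your vehicle rate with the March value. A much lower rate, or one close to the blank, suggests that you are mostly measuring background, so prepare fresh lysate, NADP+ and substrate. A much higher rate or a curve that flattens early can mask inhibition, so dilute the lysate. DHEA at around 100 µM is a useful independent control inhibitor.

If the assay passes those checks and fresh G6PDi-1 is still inactive, the powder is suspect. In that case, please keep the vial and send us the lot number, storage history and raw traces from both dates, so that we can investigate and discuss a replacement.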